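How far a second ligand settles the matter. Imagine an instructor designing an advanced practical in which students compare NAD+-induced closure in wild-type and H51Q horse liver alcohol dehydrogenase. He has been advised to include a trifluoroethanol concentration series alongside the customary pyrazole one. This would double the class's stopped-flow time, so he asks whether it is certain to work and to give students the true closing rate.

It does expose the false assignment in this enzyme, but the closing rate it yields is model-dependent, because a mechanism without closure before trapping also fits.

With pyrazole, H51Q reaches a limiting rate some thirty times below its rate with trifluoroethanol. The bottleneck is specific to the ligand, and students given only pyrazole would mistake it for severely slowed closure. Whether it is deprotonation, adduct formation or an isomerization is unsettled. The comparison works in each case, since constants for a step before binding cannot depend on the trap.

The class should vary NAD+ with both enzymes at 25 °C and matched pH near 8, following 2–20 mM pyrazole at 293 nm and 4–30 mM trifluoroethanol by protein fluorescence. Sequential and ping-pong equations, respectively, give the limiting rates. Students then fit both step orders globally and discard models needing very different pre-trapping constants for the two ligands. The instructor should schedule both series and have the class estimate closure from the global fit of the trifluoroethanol traces.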